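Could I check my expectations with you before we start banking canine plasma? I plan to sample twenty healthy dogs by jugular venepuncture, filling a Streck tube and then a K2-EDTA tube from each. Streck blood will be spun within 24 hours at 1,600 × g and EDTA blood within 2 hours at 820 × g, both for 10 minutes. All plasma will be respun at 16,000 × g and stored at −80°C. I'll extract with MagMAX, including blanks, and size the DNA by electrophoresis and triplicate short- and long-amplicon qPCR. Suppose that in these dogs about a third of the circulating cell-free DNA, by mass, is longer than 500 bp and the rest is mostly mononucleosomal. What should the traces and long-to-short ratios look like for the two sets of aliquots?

Streck tubes stabilize blood cells for days, while EDTA blood releases little leukocyte DNA in its first few hours, so both of your processing windows are comfortable. I wonder briefly about the gentler EDTA spin, since leftover cells could add long genomic DNA. But 820 × g removes most leukocytes, and the shared 16,000 × g spin clears the stragglers before freezing. Both sets also go through the same extraction, so any size preference of the beads applies to each.

So I'd expect closely matching traces within each dog, with a main peak at roughly 160–170 bp, perhaps a small dinucleosomal bump, and a broad spread above 500 bp holding around a third of the mass, depending somewhat on recovery. The long-to-short ratios should also agree and sit well below one. With a long amplicon near 500 bp, roughly 0.2–0.3 is reasonable, because not every long fragment spans both primer sites. Blanks should be essentially empty, and either tube should serve for your bank.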